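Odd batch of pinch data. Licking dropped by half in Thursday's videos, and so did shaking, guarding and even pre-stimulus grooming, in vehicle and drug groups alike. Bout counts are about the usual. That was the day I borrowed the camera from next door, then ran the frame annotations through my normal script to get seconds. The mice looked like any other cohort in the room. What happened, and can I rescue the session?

My bet is that the borrowed camera recorded at half your usual frame rate, say 30 rather than 60 fps. Your script would then divide by a number twice too large, halving every duration while leaving bout counts alone.

Compare Thursday's files with an older one in ffprobe or MediaInfo, or count the frames in a period of known length. If the rates differ, rerun your existing annotations with the true rate, correcting latencies, scoring windows and frame-based thresholds too. If the rate was variable, use frame timestamps. If the rates match, check whether frames were dropped or skipped on import.

The session should be recoverable, with just slightly coarser timing for brief shakes. Have the script read the rate from each file from now on.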